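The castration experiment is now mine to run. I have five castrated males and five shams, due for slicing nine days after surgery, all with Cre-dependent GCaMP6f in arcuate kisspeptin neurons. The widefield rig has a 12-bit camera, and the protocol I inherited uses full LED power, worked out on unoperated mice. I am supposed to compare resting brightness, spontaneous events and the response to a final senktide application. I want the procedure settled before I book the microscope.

My main concern is that full power may be far too much for the castrated slices. These neurons can rest severalfold brighter after gonadectomy, even with a constitutive promoter, seemingly unchanged indicator protein and no extra baseline events. They can also respond more strongly to senktide, and I cannot recover a clipped peak. Simply dimming everything might lose the sham events in noise.

1. I will pilot senktide on spare slices from both groups, looking for raw pixels approaching 4,095. This matters most. The evidence is narrow, and firmer on direction than size, so I need my own settings.

2. I will begin every experimental slice with images at one common, nonsaturating setting. Resting brightness will come from event-free frames after background subtraction, analyzed with cells nested in slices and mice.

3. If no single setting captures events well, I will fix exposure and gain and adjust the LED until the baseline histograms match. My starting target is a 90th percentile below about 30% of range, or roughly 1,200 counts. Shams may still need almost full power.

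4. I will note every setting and measure the light delivered at the sample. Because matched images erase the visible difference, I will estimate it using (fluorescence − camera offset)/(power × exposure).

5. I will convert traces to ΔF/F0 = (F − F0)/F0, taking F0 as resting fluorescence, and tie each event threshold to that cell's noise. The same absolute rise looks smaller over a higher baseline, so amplitudes need cautious interpretation.

6. Before accepting recordings, I will verify that no cells saturate at their peaks and that adjusted baselines and bleaching are similar between groups.

If castrated slices are brighter, I will report higher resting fluorescence. Attributing it to expression would require a protein measurement, and claiming higher resting calcium would require calibrated ratiometric or lifetime imaging.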